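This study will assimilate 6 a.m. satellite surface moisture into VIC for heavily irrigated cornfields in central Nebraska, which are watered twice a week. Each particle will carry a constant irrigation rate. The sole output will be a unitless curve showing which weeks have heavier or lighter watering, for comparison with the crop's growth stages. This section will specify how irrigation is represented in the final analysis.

Representing twice-weekly watering as constant raises seasonal totals by about a third in VIC simulations of this setting. Because laboratories report differing results, a study of absolute depths would compare equal water across schedules in its own model and adopt the real schedule if timing mattered. Our output, however, describes only relative changes between weeks, and weekly correlation remains excellent here under a constant rate. We will therefore retain constant-rate particles, divide each weekly estimate by the seasonal mean, and plot the resulting curve against growth stage.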